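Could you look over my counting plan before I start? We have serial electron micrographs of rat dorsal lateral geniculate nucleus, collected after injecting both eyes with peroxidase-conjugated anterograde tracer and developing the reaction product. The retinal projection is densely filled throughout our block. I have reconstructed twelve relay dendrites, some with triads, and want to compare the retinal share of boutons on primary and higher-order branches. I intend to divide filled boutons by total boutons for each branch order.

Your plan is sound. Retinal counts can become inflated when people working with unlabeled tissue rely on large size and pale mitochondria, since the dendritic terminals of interneurons, known as F2 boutons, can share both features. Such counts stay putative until each candidate is examined for synapses onto it or an interneuron parent. Reports of that overlap are mixed, so check it against confirmed interneuron terminals if you ever use uninjected material.

Your calls rest on tracer transported from the eyes, which establishes origin directly. You therefore need no F2 screen, even at the triads.

1. List every bouton that synapses on each reconstructed dendrite, whatever its size, and note the branch order.
2. Mark it as filled or unfilled, consulting neighboring sections as you normally would.
3. Divide filled boutons by all boutons within each branch order.
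4. Present the counts and fractions for each dendrite, keeping dendrite types separate.

You can describe the result as the fraction of boutons labeled from the retina and proceed with your comparison.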